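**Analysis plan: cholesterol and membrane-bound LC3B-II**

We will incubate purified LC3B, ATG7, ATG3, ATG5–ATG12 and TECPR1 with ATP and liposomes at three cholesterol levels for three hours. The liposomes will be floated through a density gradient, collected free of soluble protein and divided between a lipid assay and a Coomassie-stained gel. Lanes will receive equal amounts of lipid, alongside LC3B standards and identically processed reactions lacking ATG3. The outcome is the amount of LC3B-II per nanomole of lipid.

The fast band will be quantified directly as LC3B-II. That reading overstates lipidation when whole TECPR1 reactions are loaded and a soluble LC3B form, dependent on ATG7 and ATP, migrates at the same position. Our samples are floated liposomes, so the soluble form is left behind before loading and no further separation is needed. We will convert fast-band intensity to an amount using the standards, subtract the planned no-ATG3 background and divide by the lipid loaded. These values will then be compared across the three cholesterol levels.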